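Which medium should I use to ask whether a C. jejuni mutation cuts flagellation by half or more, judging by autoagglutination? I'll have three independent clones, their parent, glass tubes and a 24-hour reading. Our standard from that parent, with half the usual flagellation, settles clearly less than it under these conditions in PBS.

Phase variation would be most people's worry, but your independent clones guard against it.

Judging partial loss from a pooled outcome can fail when the remainder sustains a full response. A mouse brain region can support normal behaviour with many neurons missing a receptor, possibly because the others suffice. Similarly, PBS can hide a flagellar defect that Mueller-Hinton broth with 0.002% Tween-20 exposes.

Such masking requires a readout that stays level across the loss you care about. Your standard shows that yours drops when flagellation halves.

So use PBS as usual. Adjust triplicate 5 mL suspensions to an OD600 of 1.0, measure the top millilitre immediately and after 24 undisturbed hours, and compare each clone's percentage fall with those of the parent and the standard.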